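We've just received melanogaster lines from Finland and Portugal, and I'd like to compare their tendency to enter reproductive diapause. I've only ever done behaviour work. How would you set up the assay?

I'd chill newly eclosed females and score the proportion with no yolk in their ovaries, running both populations side by side.

1. Rear all lines at 25°C and matched low density for at least two generations to reduce carryover effects.
2. Clear bottles and collect virgins within four hours. Chill them immediately, because older females start making yolk.
3. Hold ten per food vial at 11°C under 10 hours of light and 14 of dark. Randomise positions, keep a logger beside them, and lay vials sideways so sluggish flies don't stick.
4. After three weeks, record deaths and dissect in PBS under a stereoscope, blind to origin. Call a female dormant if neither ovary has an egg chamber at stage 8 or later, when opaque yolk appears.
5. Aim for 30 to 40 females per line over three batches, ideally with five or more lines per country. Use a binomial mixed model including line and batch, since lines are your replicates for origin.

Arrest tends to be deepest near three weeks, with yolk often appearing earlier and returning later despite the cold. Your lines may differ in timing, so also sample a couple per country at two, four and six weeks before calling either population less prone to dormancy.

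Practise first on newly eclosed and well-fed four-day-old females to learn both extremes. Also return some chilled flies to 25°C for several days to confirm that arrest is reversible.

I'd expect more dormancy in the Finnish lines, though European clines can be weak. If nearly everything arrests, try 12 or 13°C. Add 16 hour days if you want to test photoperiodism.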